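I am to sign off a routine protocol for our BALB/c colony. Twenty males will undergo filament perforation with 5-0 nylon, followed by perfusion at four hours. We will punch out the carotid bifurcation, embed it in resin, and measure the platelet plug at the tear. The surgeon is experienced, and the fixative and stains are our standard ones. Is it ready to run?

One step rests on an assumption: the punch goes where the tip ought to end up, though its journey is hidden. A springy rod inside a soft, crooked tube favours the straight path, and at a sharp enough crook that path leads through the wall. Experience would not reveal this, since a crook and a fork could both be felt as resistance.

If our nylon leaves the carotid early, the punch will collect sound vessel, and we will report small or absent plugs. I can't say how often that would happen in BALB/c mice.

I do know that in C57Bl/6 mice the exit usually appears to be in the proximal intracranial carotid, probably because of its bend on entering the skull. CD1 mice, with a gentler bend, seem to have more scattered sites, still often proximal. The evidence is slight, and filament size could explain the difference as well as strain.

So I won't sign yet. First I will perforate a few freshly euthanized BALB/c males with our 5-0 nylon, going about 2 mm beyond any resistance and leaving it in position. Opening the skull and easing the brain back should show where each filament emerges. Meanwhile I will replace the punch with a dissection that starts flush with the carotid canal's inner opening and ends past the bifurcation, keeping the beginnings of both branches.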